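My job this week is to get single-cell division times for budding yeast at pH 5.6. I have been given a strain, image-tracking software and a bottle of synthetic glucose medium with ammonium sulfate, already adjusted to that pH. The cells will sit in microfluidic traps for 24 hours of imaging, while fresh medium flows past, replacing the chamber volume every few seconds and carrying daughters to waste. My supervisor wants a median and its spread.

I'll keep the supplied medium and start imaging. Ammonium becomes troublesome in batch culture, where growing cells release acid that accumulates around them. There I would combine ammonium sulfate and urea at 2.5 g/L each and buffer lightly. Here the liquid is replaced within seconds, so acid leaves with the waste and the cells experience the reservoir's pH. Reformulating would gain me nothing. I'll confirm the bottle's pH as usual, time successive buddings for each mother, and report the median and interquartile range.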